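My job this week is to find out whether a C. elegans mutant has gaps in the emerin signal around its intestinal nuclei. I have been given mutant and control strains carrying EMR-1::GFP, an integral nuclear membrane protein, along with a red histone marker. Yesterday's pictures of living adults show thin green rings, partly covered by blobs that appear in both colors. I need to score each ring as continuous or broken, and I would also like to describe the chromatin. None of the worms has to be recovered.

Those blobs are probably autofluorescent gut granules, and one lying over a gap would make a broken ring look whole. Adjusting contrast cannot recover what is underneath. A short heat fixation should remove almost all their emission at 488 and 561 nm, and a protein embedded in the nuclear membrane will probably stay bright and in position.

I will rinse the adults, remove nearly all the liquid, add about 1 ml of 95°C water, and cool them quickly. I need no fixative, and I must leave out levamisole because it can stretch nuclei during this treatment. A time course from a few seconds to a minute will show me the least heating that clears the gut.

The histone has to be imaged live. Nuclear interior reporters fare badly, as do soluble, peripheral membrane and mitochondrial ones. I will also disregard lumen shape, since heating changes it.

This technique has had little testing, so I will photograph live and heated siblings of both genotypes at the same settings, with untagged controls. Unobstructed live rings will tell me whether heating itself creates gaps.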